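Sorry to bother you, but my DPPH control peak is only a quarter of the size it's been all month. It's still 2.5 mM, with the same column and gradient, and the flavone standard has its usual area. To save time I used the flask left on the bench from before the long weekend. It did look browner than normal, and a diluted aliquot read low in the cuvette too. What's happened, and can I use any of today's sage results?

Your DPPH has almost certainly degraded on the bench. The browning and low cuvette reading both show loss of radical, while the normal flavone area clears the HPLC.

Today's scavenging results need repeating. Rescaling won't rescue them, because the ratio of radical to antioxidant was different. Any sage profiles run without DPPH are still usable.

1. Make fresh 2.5 mM DPPH (about 9.9 mg in 10 mL of your usual solvent) daily, and wrap it in foil.
2. Check a 50-fold dilution at 517 nm, expecting roughly 0.55 to 0.6 in a 1 cm cuvette. If it's low despite being fully dissolved, try fresh solvent, then new powder.
3. Once the control peak is back to normal, react fresh sage aliquots, with controls at the start and end.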